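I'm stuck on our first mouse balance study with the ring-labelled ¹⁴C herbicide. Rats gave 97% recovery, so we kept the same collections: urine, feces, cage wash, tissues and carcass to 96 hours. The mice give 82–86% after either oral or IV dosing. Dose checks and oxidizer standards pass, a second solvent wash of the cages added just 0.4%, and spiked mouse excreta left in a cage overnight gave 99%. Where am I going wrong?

My best bet is that the mice are exhaling the missing label, and you aren't collecting air. Mice can metabolize a compound quite differently from rats, so 97% in rats doesn't justify skipping traps. Even in a nonvolatile compound, a ring label can still end up as ¹⁴CO₂ or a volatile fragment, particularly if the ring is heterocyclic. The matching IV loss argues against a gavage problem. Your overnight spike clears the collection method for the parent, but says nothing about volatile metabolites.

I'd dose two or three mice, housed singly in sealed glass metabolism cages, drawing about 0.3 to 0.5 L/min through charcoal or two cold isopropanol traps, then two CO₂ traps in series containing 1 to 2 M sodium hydroxide. Change traps at about 2, 4, 8, 12 and 24 hours, then daily to 96 hours, counting each separately to spot breakthrough. Test the system first with acidified ¹⁴C bicarbonate, and let chemiluminescence fade before counting alkaline samples.

If the traps don't close the gap, check these in order:

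- Volatile metabolites may be escaping while samples dry before combustion, which oxidizer standards wouldn't reveal. Compare wet and dried aliquots of feces from dosed mice, and process them wet if they differ. You can do this now with retained material.
- The carcass may be poorly sampled, because skin, fur and bone homogenize badly. Digest the whole carcass in alkali, and make sure that gut contents and the tail are counted somewhere.
- Excreta may be ending up outside your collections. Mice contaminate feeders and spilled food, so count those too. Try a warm water and detergent wash, since dried polar metabolites can resist organic solvent.

Before using more animals, look at which ring carries the label and compare rat and mouse urine profiles. Cleavage products or extra radioactivity at the solvent front in mice would support ring breakdown, though their absence wouldn't exclude it.

If air accounts for the gap, repeat the balance with trapping so that recovery is measured in the same animals. Keep the traps for any new route or dose, since the exhaled share may change and missing it understates absorption. Substantial ¹⁴CO₂ would also mean that some tissue residue may be label incorporated into natural constituents.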